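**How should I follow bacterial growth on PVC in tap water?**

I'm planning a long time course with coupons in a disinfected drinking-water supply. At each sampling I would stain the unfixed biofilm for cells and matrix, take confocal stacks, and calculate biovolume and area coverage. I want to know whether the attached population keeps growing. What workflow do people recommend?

**Best answer:** A quick plot of those two measures could have you announcing that growth has stopped while cells are still multiplying. Both can fail to reflect high counts and ATP, and large clusters can look hollow. This is known from one chloraminated supply with SYTO9, Sypro Orange and ConA, mainly once biomass is high. How widely it applies is uncertain.

The essential change is to split every coupon, so that you can measure cells on one piece and image the other.

Give the first piece 3 minutes of sonication in 50 mL of filtered, dechlorinated tap water. Scrape it, rinse with 10 mL, and sonicate the scraper in another 5 mL for 1 minute. Pool everything. Run flow cytometry for total and intact cells, assay intracellular ATP, and convert each to an amount per coupon area. Be aware that broken cells, surviving clumps and extracellular DNA can skew these values.

For the imaged piece, stain a sterile coupon identically and exclude the bottom slices where bare PVC glows. Then inspect the largest clusters from the side. If they are filled right down to the base, count voxels normally for stained volume.

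Dark centres could be unstained material, true cavities or light attenuation, so test them before interpreting biovolume. Image hollow clusters on two stained pieces. Keep one in buffer while the other gets more concentrated dye for longer than the normal 10–20 minutes. After thorough rinsing, reimage the same clusters with unchanged, unsaturated settings, and compare core-to-rim brightness channel by channel at matching depths.

If only the restained centres brighten, the original staining was incomplete. Stronger, longer staining is then the first thing to try, provided you confirm that centres fill. It doesn't rule out matrix also lagging behind cells. If centres stay dark, leave the cause open and report biovolume both including and excluding interiors.

However that test turns out, answer your growth question from the counts and ATP.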